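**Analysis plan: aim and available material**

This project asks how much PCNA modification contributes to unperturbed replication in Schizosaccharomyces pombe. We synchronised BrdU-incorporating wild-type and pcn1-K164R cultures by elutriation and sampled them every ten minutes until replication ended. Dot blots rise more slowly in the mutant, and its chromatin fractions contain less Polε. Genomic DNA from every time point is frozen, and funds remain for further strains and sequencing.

A quick estimate from these two strains would overstate the contribution by including probable impairment of the clamp itself. Removing the ubiquitin ligase Rad18 largely spares bulk synthesis, and neither its removal nor that of the SUMO ligase Pli1 measurably depletes bound Polε. Since laboratories disagree, we will verify this first.

**Attribution.** We will add rad18Δ, pli1Δ and rad18Δ K164R, scoring entry and progression separately. An effect will count as ubiquitylation-dependent only when rad18Δ and K164R share it without worsening in combination. Anything confined to K164R will be reported as an allele effect.

**Primary comparison.** We will sequence BrdU immunoprecipitates from rad18Δ and wild type. Global progress, G, will be each dot-blot signal divided by the final signal. For each 300 bp bin, we will divide depth-normalised counts by unreplicated input, multiply by G, and divide by the bin's fully replicated enrichment. Cumulative normal fits against G will be compared at 0.25, 0.5 and 0.75.

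**Predictions.** Late inter-origin regions should lag while early origins keep pace. We will seek corroboration in reduced late-S chromatin PCNA and increased S1-sensitive gaps.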